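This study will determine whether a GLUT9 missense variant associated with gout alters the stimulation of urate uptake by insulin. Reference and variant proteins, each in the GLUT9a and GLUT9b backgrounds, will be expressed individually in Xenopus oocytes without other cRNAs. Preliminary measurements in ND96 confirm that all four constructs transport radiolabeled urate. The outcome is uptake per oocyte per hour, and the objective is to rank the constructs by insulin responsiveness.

The conventional analysis would rank fold stimulation in ND96, but that buffer's 2 mM K⁺ can obscure severalfold responses mediated by the endogenous receptor. A responsive construct could be classified as inactive, and the isoform order could be inverted.

**Conditions.** The primary analysis will therefore use K⁺-free isotonic medium (98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂, 5 mM HEPES, pH 7.4). Following expression in ND96, oocytes will be rinsed into this medium for both the 30-minute insulin pretreatment and the 60-minute uptake at 25°C. Doses will span 50 nM to 1 μM, and a time course will verify linearity under stimulation. A parallel ND96 arm will be secondary. Each arm will contain its own untreated and water-injected controls.

**Estimates.** Background-corrected basal uptake (B) and stimulated uptake (S) will yield a fold change, S/B, and an increment, S − B, for every construct and donor frog. Both will be reported, because K⁺ withdrawal can alter baselines unequally. A smaller ratio accompanied by a higher baseline and a preserved increment will not by itself be taken as impaired regulation. Every ranking will specify its buffer and measure.

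**Validity.** Negative findings will be accepted only where insulin increases Akt and ERK phosphorylation. Counter-anion-loaded OAT10 and URAT1 will serve as responsive and unresponsive controls, respectively. PI3K inhibition with 50 μM LY294002 is expected to remove nearly all stimulation. This will be judged against inhibitor alone, which also reduces basal transport. Genistein will not be used, as it blocks GLUT9 stimulation poorly.

**Interpretation.** Findings will describe regulatory capacity in an unphysiological medium and will not be extrapolated to efflux or to effect sizes and rankings in patients. Because the basis of the potassium effect is not fully established, phospho-Akt and membrane voltage will be compared across arms. Direct effects of K⁺ on the transporter will remain a stated possibility.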